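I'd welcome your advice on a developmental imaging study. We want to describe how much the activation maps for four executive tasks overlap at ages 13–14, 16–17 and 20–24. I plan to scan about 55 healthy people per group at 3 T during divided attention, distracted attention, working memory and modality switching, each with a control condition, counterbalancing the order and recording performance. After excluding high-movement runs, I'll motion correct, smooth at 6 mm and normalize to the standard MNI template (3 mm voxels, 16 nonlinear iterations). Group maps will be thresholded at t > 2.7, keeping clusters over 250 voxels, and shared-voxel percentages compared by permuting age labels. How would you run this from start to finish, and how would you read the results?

I would run it essentially as planned and read the percentages as the extent of shared suprathreshold activation at each age. Expect a common lateral frontal, parietal and medial frontal core in all three groups.

Fix the movement criteria and overlap formula beforehand. After preprocessing, inspect each registration and fit individual models with motion regressors, contrasting each task with its own control. Build the group maps using identical thresholds and a common mask. Calculate four-way and pairwise overlap, for example as intersection divided by union. Then shuffle age labels several thousand times, keeping each person's four maps together and repeating the group modelling, thresholding and overlap calculation each time. Correct for the number of age comparisons.

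You might wonder whether an adult template disadvantages the youngest group. It would need to misplace their anatomy by an amount comparable to the features being compared. By 13, brain size is essentially adult, and remaining age-related registration errors should be small beside 6 mm smoothing and clusters exceeding 6.75 mL. Each person's four tasks also share the same warp, so they move together. The MNI template is appropriate.

Greater overlap means that the tasks engage more of the same territory at your threshold, while lower overlap means less shared territory. Present each map's size, performance and retained data alongside the percentages. A nonsignificant permutation result means that no age difference was detected.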